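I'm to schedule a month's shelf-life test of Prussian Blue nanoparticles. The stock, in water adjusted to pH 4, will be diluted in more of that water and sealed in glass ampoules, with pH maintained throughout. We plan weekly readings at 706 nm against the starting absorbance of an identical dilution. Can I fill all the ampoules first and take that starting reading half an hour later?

A month invites worry about drying out, but the ampoules are sealed. I am, though, translating all fading into breakdown, and that inflates the answer whenever something else dims the sample but spares the reference. With these particles, transfer from water to pH 7.4 does so, reversibly shifting the band and lowering it about 20% in seconds. Such experiments need an immediate reference in buffer.

That effect requires a pH change, and I have none. Stock, reference and samples all stay in the same acidic water, where half an hour's decay is negligible.

I'll fill the ampoules first, blank on the water, and record the water dilution as 100%. Each week's percent remaining will be 100 times its absorbance divided by that value.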